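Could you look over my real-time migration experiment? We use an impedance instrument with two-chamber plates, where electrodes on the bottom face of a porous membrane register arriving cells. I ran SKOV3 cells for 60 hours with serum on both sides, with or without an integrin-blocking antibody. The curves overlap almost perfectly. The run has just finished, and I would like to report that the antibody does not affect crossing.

Count the lower chambers first. Your electrodes sense only attached cells, and during long runs in serum, cells can cross and then fall off. An antibody that loosens anchoring could increase that population without shifting the curve.

Collect the lower medium and count viable floating cells, then count those on the chamber floor and the stained underside. Scale each surface's mean field count by surface area divided by field area. Compare underside, detached, and combined totals between groups, checking viability and division before attributing any difference to crossing.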